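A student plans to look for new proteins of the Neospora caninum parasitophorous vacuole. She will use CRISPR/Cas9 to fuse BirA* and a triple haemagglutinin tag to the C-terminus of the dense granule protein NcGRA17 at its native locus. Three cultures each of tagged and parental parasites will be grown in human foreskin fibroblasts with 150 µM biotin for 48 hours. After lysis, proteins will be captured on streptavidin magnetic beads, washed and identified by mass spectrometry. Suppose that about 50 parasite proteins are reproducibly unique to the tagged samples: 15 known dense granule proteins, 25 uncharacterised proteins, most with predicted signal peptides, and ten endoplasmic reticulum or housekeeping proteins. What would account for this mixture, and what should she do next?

BirA* labels nearby proteins wherever it is active, and NcGRA17 passes through the endoplasmic reticulum, Golgi and dense granules before reaching the vacuole. Over 48 hours, labelling can accumulate along that whole route.

One concern is that the bulky tag traps the fusion inside the parasite. Retention would have to be substantial to overturn the interpretation, and should give a list dominated by folding and trafficking machinery. Here, 15 known dense granule proteins and many predicted secreted proteins outnumber ten endoplasmic reticulum or housekeeping proteins. Native-locus expression also limits overloading of the pathway. Gross mistargeting is therefore unlikely, although the list alone cannot prove secretion, because granule proteins also meet in transit.

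The other concern is what the parental comparison removes. It accounts for naturally biotinylated proteins and bead binders, but parental parasites have no BirA*, so bystander labelling does not cancel. Abundant proteins encountered along the route can be reproducibly unique to tagged samples without being vacuolar. This readily explains the ten, and probably a few of the uncharacterised proteins, but the strong recovery of known granule proteins argues against background dominating.

The mixture most likely reflects a successful experiment: known neighbours of NcGRA17, a candidate pool containing new dense granule and vacuolar proteins, and a modest background from transit and abundant proteins. She should confirm by anti-haemagglutinin and streptavidin staining that the fusion and its biotinylation appear in the vacuole. She should then rank the 25 uncharacterised proteins by abundance in the pull-down, signal peptide and absence of an endoplasmic reticulum retention motif, tag the best at their native loci with a small epitope, and test colocalisation with a known granule marker in intracellular parasites. Those seen in the vacuolar space or membrane can be called new vacuole proteins and taken forward to knockouts.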